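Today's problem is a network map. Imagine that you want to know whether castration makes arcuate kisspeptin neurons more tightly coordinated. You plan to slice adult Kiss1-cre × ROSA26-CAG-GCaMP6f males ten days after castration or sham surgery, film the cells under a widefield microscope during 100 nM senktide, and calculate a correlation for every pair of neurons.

Those correlations depend on a choice you make before recording, which is how much light to use. You would naturally set the lamp on a sham slice and leave it. But castrated tissue of this cross is several times brighter at rest, without having more baseline events, and it responds harder to senktide. Its peaks could run off the top of the camera's range. You would then be correlating flattened traces in one group and faithful traces in the other.

So begin with two or three animals from each group, at one setting that is unsaturated at rest. Add senktide and look for clipped pixels. If no setting both contains the castrated peaks and lifts the shams well above noise, lock exposure and gain and vary the light until baseline histograms match. Keep the 90th percentile under about 30% of full scale. Expect castrated slices to need around a third of the sham setting, or much less.

Write down the delivered power and compare bleaching, because shared fading can itself correlate traces. Then build your map from unclipped ΔF/F0 traces, meaning the change from rest divided by resting fluorescence.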